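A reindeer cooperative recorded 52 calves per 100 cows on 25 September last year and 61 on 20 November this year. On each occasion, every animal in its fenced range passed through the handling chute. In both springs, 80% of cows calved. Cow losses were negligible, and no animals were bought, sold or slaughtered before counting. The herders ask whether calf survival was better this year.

The usual approach compares ratios directly and treats the later count as conservative. Its flaw is that field ratios also reflect which animals are found.

To see this, start with N cows, of which a fraction p calve, and let S(t) be calf survival to day t. If calves are detected with probability u(t) and cows with probability v(t), we expect to count NpS(t)u(t) calves and Nv(t) cows. The ratio is therefore R(t) = pS(t) × u(t)/v(t). When mothers join visible groups late, u/v can rise faster than S falls, and a date effect must be estimated before comparing years.

Here every animal went through the chute. Thus u = v = 1, no detection adjustment belongs in the calculation, and S(t) = R(t)/p.

Last year's survival was 0.52/0.80 = 65% to late September. This year's was 0.61/0.80, or about 76%, to late November. Since S cannot increase with time, last year's survival to November was at most 65%. Survival was better this year, and the gain of about 11 percentage points is indeed conservative.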